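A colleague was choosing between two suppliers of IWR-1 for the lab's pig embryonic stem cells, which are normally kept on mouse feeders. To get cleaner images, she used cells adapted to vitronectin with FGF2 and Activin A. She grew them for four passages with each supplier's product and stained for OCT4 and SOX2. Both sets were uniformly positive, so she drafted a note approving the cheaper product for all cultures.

Hold the approval until the comparison includes inhibitor-free wells and a WNT challenge. Positive staining says nothing about potency if these cells would have stayed positive anyway.

That is a real possibility. Bovine embryonic stem cells depend on IWR-1 when grown on mouse feeders, apparently because feeders provide WNT. On vitronectin with FGF2 and Activin A, they can go at least four passages without it and still express OCT4 and SOX2. Even an inactive product would pass there. Laboratories do not all agree on this, and it cannot be assumed for pigs, so she should test it directly.

Using two lines, she should run vehicle and each product, all with and without CHIR99021. The bovine doses, 2.5 µM inhibitor and 3 µM agonist, are reasonable starting points. After four to five passages, she should assess growth and repeat the stains.

If vehicle alone preserves the markers, her original comparison was uninformative. The useful evidence is then whether the cheaper product prevents agonist-induced loss as well as the current one does. She should also confirm protection on feeders, against a withdrawal control, since that is where it will be used.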